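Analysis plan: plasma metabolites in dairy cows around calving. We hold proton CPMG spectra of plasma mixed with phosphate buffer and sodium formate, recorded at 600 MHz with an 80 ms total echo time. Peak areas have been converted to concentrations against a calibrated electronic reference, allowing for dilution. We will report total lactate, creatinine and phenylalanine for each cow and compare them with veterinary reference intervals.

Reported as they stand, these concentrations would run low, some by up to a third, because CPMG suppresses protein-bound signal. Fast-exchange binding broadens each peak in step with that loss, so we will correct every spectrum individually.

We will fit half-height linewidths in Hz in samples and matched protein-free standards. From each metabolite's sample-minus-standard difference, we will subtract formate's, which reflects shimming. We will then multiply the concentration by 1 + 0.567 × the remainder. Because this coefficient comes from one spectrometer at our settings, we will check it against methanol-extracted cow plasma.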